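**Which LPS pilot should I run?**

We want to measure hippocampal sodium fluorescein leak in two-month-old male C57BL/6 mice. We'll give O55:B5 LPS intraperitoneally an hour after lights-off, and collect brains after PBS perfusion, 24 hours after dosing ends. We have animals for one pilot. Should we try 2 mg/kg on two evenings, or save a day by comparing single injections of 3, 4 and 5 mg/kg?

**Best answer**

Most people would ask about dye left in the vessels, but your perfusion deals with that. I'd look harder at the dose ladder, where the only thing you vary controls both your signal and how ill the animals become. A ladder finds a working dose only if the effect becomes measurable before the harm becomes unacceptable. Nothing guarantees that order, and finer steps won't change it.

Here you need leak to appear at a lower dose than deaths do. With one evening injection, 3 mg/kg may barely move fluorescein entry, while 5 mg/kg can give some leak and kill mice. You would be staking the pilot on 4, and could come away believing that LPS can't give you a survivable model.

Take the first option, because repeating a lower dose can give consistent leak with negligible mortality where a single injection offers no useful window. Nobody knows why. Make up one lot at 0.5 mg/mL in PBS and inject 2 mg/kg an hour after lights-off, under red light. Repeat at the same time the next evening, using the first day's weights, and give the tracer 24 hours later. Monitor weight and humane endpoints throughout.

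Results are mixed between labs, so use your pilot to confirm both survival and separation from time-matched vehicle controls. If leak is weak, check lighting, timing and LPS handling before you touch the dose.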